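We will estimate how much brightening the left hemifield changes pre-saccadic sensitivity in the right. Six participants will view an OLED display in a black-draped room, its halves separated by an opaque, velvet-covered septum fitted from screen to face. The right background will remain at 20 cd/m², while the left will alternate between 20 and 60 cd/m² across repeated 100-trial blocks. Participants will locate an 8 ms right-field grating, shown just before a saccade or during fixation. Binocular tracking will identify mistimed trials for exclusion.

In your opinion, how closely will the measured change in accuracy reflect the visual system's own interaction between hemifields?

Accuracy depends on the grating's retinal contrast and the observer's sensitivity. Without any neural interaction, brightening could still impair performance if stray light veiled the grating. Here, however, the OLED has no shared backlight, the drapes and velvet suppress reflections, and the septum keeps the bright field out of the right eye, largely eliminating scatter within it. Even a residual 0.2 cd/m² would reduce contrast by only about 1%.

The pupil provides another route, because brightening the left eye constricts both pupils. A rough estimate is a 10–20% fall in right retinal illuminance. Contrast is preserved, however, and at 20 cd/m² thresholds for a coarse or moderate grating should move only a few percent. This would matter only for a very small effect, should affect fixation trials similarly, and can be checked in the tracker's pupil records.

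The measured change should therefore closely reflect the visual system's own interaction, with accuracy remaining nearly constant if none exists. Subtracting the brightness effect during fixation from that before saccades best isolates the pre-saccadic component. Because the septum gives each eye its own half of the display, the interaction measured crosses between eyes as well as hemifields.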